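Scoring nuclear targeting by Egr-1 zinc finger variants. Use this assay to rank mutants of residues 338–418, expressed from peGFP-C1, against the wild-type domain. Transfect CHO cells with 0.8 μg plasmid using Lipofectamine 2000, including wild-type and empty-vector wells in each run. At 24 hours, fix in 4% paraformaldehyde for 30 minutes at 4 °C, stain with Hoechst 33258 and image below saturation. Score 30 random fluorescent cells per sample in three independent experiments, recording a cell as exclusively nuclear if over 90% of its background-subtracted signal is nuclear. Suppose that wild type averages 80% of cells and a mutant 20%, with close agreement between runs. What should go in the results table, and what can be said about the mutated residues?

The tag deserves attention first, because EGFP enters nuclei and can look slightly enriched there. To distort this score, however, it would have to place over 90% of the signal in the nucleus. Free EGFP leaves far more than 10% in the cytoplasm, both fusions carry it, and the empty-vector wells measure its contribution. It cannot plausibly explain the gap.

What does not cancel is the mutation's effect on folding or DNA binding. At roughly 37 kDa, the fusion can diffuse through nuclear pores, so its distribution reflects retention as well as import. Lost retention could produce a drop of this size. That limits the mechanistic claim but leaves the localization ranking intact.

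The table should report exclusively nuclear cells as 80% for wild type and 20% for the mutant, each with its standard deviation across three experiments (90 cells per construct), alongside the measured empty-vector value, expected to be near zero. The mutant scores 25% of wild type, which describes cells passing the threshold rather than the amount of nuclear protein. The mutated residues are important for efficient nuclear localization of this domain, although the assay does not establish whether they act through importin binding, folding or retention.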